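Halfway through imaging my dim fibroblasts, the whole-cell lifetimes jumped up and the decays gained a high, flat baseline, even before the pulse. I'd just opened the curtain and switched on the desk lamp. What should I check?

Room light is almost certainly reaching the detector. It arrives independently of the laser pulse, adding a flat baseline that the fit can mistake for a slow decay.

1. Close the curtain, switch off the lamp and reimage the same field. Both baseline and lifetime should recover.
2. If they don't, block the laser and compare counts with your usual dark rate. Shield any remaining leaks, and let the detector rest in darkness if counts stay high.
3. Refit the affected files with the background offset free, or estimated from the bins before the pulse.

Keep those fits if control cells match your earlier ones. You may need to reimage the dimmest cells, since subtracting background leaves its noise behind. Blackout cloth around the stage helps prevent a repeat.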